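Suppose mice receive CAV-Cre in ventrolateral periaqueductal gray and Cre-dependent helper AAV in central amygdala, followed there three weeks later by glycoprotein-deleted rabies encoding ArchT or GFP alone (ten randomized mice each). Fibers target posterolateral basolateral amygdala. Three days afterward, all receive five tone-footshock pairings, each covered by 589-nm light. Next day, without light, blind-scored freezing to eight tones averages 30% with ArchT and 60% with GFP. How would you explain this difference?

The obvious reading is that silencing basolateral amygdala neurons during conditioning weakened the fear memory. CAV-Cre and the helper restrict starter cells to central amygdala neurons projecting to the ventrolateral periaqueductal gray. Rabies carries ArchT one synapse back to their inputs, and the fibers select those in the posterolateral basolateral amygdala. Since the test is run without light, the deficit points to impaired learning, with no acute inhibition present to block freezing.

Rabies does eventually damage the neurons it infects, so could a sick circuit explain the poor memory? To produce this gap, the damage would have to be much worse in the ArchT mice. Yet both randomized groups received the same viral backbone, surgery and illumination on the same schedule. Testing also falls about four days after infection, whereas substantial toxicity generally takes a week or two to develop. The GFP mice carry the virus in the same pathway and still freeze 60% of the time, so infection itself leaves robust learning possible. Any modest cost it imposes is shared and would not explain a halving in one group.

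The silencing explanation therefore holds. Activity during tone-shock pairing in these basolateral neurons, which feed the central amygdala's output to the periaqueductal gray, is needed to form a full-strength fear memory. The remaining 30% freezing is unsurprising, because only some inputs are infected and illuminated, and other routes remain available.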